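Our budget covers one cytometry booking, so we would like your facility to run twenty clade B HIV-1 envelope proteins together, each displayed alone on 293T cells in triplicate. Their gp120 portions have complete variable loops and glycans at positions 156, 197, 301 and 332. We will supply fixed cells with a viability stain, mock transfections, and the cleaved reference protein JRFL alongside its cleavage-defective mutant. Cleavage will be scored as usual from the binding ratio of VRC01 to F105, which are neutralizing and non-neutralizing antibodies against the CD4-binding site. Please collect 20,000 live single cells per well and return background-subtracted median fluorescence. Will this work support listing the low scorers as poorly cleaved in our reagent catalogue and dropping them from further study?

Twenty different envelopes will reach the cell surface in different amounts, but a ratio largely cancels expression, provided both signals clear the mock background. Twenty thousand cells in triplicate should give precise medians. Dead cells could expose uncleaved precursor from inside the cell, though the viability gate removes those that were leaky when stained. Fixation may alter epitopes somewhat, but the JRFL pair would reveal a general failure.

The harder question is what F105 is binding on the remaining cells. It recognises a CD4-binding site that is accessible in open or disordered envelope, while VRC01 also binds closed trimers. Uncleaved protein tends to be open, which is why the ratio works for JRFL. Yet a fully cleaved envelope can also be naturally open and bind F105 well. Complete loops and the four glycans remove some obvious causes of openness, but single residues elsewhere in gp120 or gp41 can have the same effect. Such a protein would score low despite normal processing.

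Sequence differences also act directly on the antibodies. A variant that binds VRC01 fivefold less well has a fivefold lower ratio with no change in cleavage, and one lacking the F105 epitope could score high while uncleaved. JRFL and its mutant share their epitopes and genetic background, so they cannot calibrate these effects in twenty other proteins. Replicates would simply reproduce the misclassification. I cannot say how many would be affected, but I am confident that the ratio alone cannot identify them, and discarding them would prevent anyone from noticing.

The cytometry is worth running as a screen, but it will not by itself support the catalogue label or the exclusions. Keep unfixed cells from parallel wells, biotinylate and isolate their surface proteins, and compare gp160 with its cleavage products on a reducing western blot, including gp41 because gp120 can be shed. This needs no second booking. List a low scorer as poorly cleaved only when that blot shows mostly intact gp160.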